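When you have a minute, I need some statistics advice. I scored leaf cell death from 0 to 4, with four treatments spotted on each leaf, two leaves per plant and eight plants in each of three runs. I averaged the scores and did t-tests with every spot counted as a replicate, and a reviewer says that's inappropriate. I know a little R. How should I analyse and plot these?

The reviewer is right, because spots on the same leaf or plant aren't independent, and the steps on your scale aren't necessarily equal. I'd use an ordinal mixed model, which handles both problems.

Make one row per spot, with score as an ordered factor and unique IDs for all 24 plants and 48 leaves. With the ordinal package, fit `m <- clmm(score ~ treatment + run + (1|plant) + (1|leaf), data = d)`. Make run a factor and keep it fixed, since three runs are too few to estimate a variance well. Then use `emmeans(m, pairwise ~ treatment)` from the emmeans package for Tukey-adjusted comparisons.

If the leaf variance is near zero and fitting struggles, drop that term. A treatment scoring all 0 or all 4 can also break the estimates. In that case, take each plant's median per treatment and run a Friedman test blocked by plant, followed by paired sign tests with Holm correction.

Plot stacked bars showing the proportion of spots at each score per treatment, using `geom_bar(position = "fill")` in ggplot2, faceted by run. Give the numbers of spots, plants and runs in the legend, and put a photograph of each score beside the colour key.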